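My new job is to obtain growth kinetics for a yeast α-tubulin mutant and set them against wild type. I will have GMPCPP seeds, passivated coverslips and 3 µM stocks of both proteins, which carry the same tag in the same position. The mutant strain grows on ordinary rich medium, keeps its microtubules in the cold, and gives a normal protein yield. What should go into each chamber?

People will ask whether the tag alters growth, but it is identical in both proteins, so the comparison is fair. I'm more interested in the hint that one sample prefers the assembled state. A seeded measurement has a floor, below which nothing adds, and a ceiling, above which subunits gather without needing a seed. Making assembly easier can pull that ceiling beneath the reference's floor.

Cold resistance is my hint. If I simply loaded both proteins alike, I might overshoot the mutant's whole range and discard a perfectly active preparation.

So I'll confirm wild type at 0.5, 0.7 and 0.9 µM, and try pure mutant at those values plus 0.3, 0.2, 0.15 and 0.1 µM. Wherever growth is measurable, I'll fit several rates to v = kC − b. If the ranges share no concentration, I can still compare k, the apparent on-rate.

Only if the entire series fails will I mix the proteins 1:1, at 0.25, 0.35 and 0.45 µM each, beside pure wild type at the same totals. With one mutant as precedent, I can't count on success, and any rates will belong to the mixture. I'll also run 0.45 µM wild type alone, since bare seeds there and growth in the mixtures would show that the mutant participates.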